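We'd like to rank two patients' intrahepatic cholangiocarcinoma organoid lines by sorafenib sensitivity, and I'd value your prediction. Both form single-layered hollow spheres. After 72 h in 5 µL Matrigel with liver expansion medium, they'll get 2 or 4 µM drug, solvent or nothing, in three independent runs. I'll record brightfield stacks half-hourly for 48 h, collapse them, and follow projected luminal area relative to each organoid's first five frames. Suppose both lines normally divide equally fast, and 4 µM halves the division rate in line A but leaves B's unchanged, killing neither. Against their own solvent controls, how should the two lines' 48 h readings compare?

I first need to connect area to cell number. In a single-layered sphere, the cells tile the surface, and projected area is a quarter of that surface. Luminal area should therefore roughly track cell number if each cell keeps its footprint. Assuming a doubling time of about 48 h, controls would grow twofold, while treated A would grow about 1.4-fold.

Could fluid inflation hide that? Treated A's cells would have to spread about 40% more than their controls, thinning the wall by roughly 30%. These spheres do swell and collapse, but the cycles tend to last hours and are unsynchronised, so they should mostly add scatter around two days of growth. Nothing here suggests sustained, selective stretching, and I could check wall thickness in the stacks.

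I also wonder about delayed drug entry, but diffusion through roughly a millimetre of Matrigel should take an hour or a few, which is short against 48 h.

I therefore expect A to expand clearly less than its solvent control at 4 µM, reaching roughly 70% of the control's normalised area, or 50% if doubling takes 24 h. B should stay near 100%. A's organoids will still grow, but A will rank as more sensitive.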